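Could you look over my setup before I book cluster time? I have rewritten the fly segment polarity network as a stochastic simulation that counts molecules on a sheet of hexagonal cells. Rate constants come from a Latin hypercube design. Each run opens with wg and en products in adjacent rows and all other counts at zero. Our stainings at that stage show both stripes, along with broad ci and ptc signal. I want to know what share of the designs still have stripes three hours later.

Give ci, CI, CN, ptc and PTC their resting levels before each run. For every design point, set their five deterministic rate equations to zero in one cell without EN or HH, and solve with a root finder. Convert the answers to molecule counts and load them everywhere except the en rows, which keep zeros. Otherwise WG can ignite en before the repressor CN appears, wrecking stripes those rates could sustain. Molecular noise will not supply the missing repressor in time. Losses could be severalfold, but are uncertain for your simulator, so run both starts on identical designs.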